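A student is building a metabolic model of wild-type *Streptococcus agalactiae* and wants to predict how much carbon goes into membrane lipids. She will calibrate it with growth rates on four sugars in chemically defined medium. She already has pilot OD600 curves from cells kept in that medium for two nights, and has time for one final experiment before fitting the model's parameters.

1. Why is moving her precultures into Todd Hewitt the most important step?

Within one to three overnights, defined medium can enrich mutants of FabT, which represses fatty acid synthesis. Her pilot might therefore calibrate a wild-type model against cells with altered control of the very pathway she wants to predict. A good fit would not reveal this.

2. How should she obtain the calibration rates?

She should raise three independent Todd Hewitt overnights, refresh them in the same broth to roughly OD600 0.4, and keep pellets. After two washes in sugar-free defined medium, she should seed each sugar and a no-sugar control at roughly 0.05. Each rate is the steady slope of ln OD once one or two doublings have passed.

3. What must she check before entering them in the model?

She should sequence *fabT* from the pellets and whole endpoint cultures, and repeat any run showing mutant or mixed traces. Clean traces can still conceal variants below about 15–20%. Every sugar needs checking, because the evidence comes only from a glucose medium and one strain background.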